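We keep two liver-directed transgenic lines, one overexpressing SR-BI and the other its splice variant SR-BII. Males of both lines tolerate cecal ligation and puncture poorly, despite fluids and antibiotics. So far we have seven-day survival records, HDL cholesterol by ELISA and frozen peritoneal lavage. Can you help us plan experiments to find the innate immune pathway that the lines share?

Similar mortality need not have a shared cause. Hepatic SR-BI can strip the adrenals of stored lipid before any illness and limit corticosterone output, although the glands scarcely express the transgene. Partial lipid loss, which SR-BII can cause, may leave output adequate. Evidence is sparse, so assess each line separately.

1. Quantify cortical Oil Red O staining at rest and 24 hours into sepsis, with about five mice per group. Your HDL values cannot substitute for this.

2. Compare septic corticosterone with wild-type levels, using about eight mice per genotype.

3. Assign both lines and wild-type mice to steroids or vehicle. About 17 per arm can reveal a large rescue, but interaction tests need more.

4. Straight after surgery, inject 6α-methylprednisolone (1.6 mg/kg) and fludrocortisone acetate (40 µg/kg) subcutaneously in 20 mL/kg saline containing 3% dimethyl sulfoxide. Halve the doses for four further daily injections.

5. Score benefit against vehicle within each genotype, as steroids can erase a gap by worsening control survival.

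Infer an adrenal contribution where rescue, lipid and hormone findings agree. Where rescue fails, pursue other mechanisms with your lavage samples.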